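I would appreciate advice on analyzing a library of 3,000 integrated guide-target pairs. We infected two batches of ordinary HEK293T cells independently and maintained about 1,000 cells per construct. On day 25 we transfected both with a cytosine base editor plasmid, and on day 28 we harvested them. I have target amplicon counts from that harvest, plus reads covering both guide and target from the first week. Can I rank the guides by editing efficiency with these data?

Yes, your single harvest suits this experiment. A collection four weeks after infection is a concern when cells have expressed the editor constitutively throughout. Cells with little activity then have many generations in which to overtake edited cells, which can reduce measured editing and pull replicates apart. Such cultures call for a time course and pooling over a stable period, often around days 10–17.

Your cells first received the editor on day 25. The preceding weeks could not have selected against an editor that was absent, and three days is a normal interval for a transient assay. Go ahead with the standard endpoint analysis.

1. Keep guides that have at least 100 reads in both day 28 samples, so that very sparse counts do not drive the ranking.
2. In each batch, count C-to-T reads and total reads at every target cytosine. Divide one by the other, and inspect the profile along the protospacer. For a typical cytosine editor, most activity should lie around positions 4–8.
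3. Compare the batches position by position, using both correlation and mean squared differences. Unequal transfection can shift absolute editing while leaving the correlation high.
4. If the batches agree, merge their counts. If one is consistently lower, check its transfection before combining them.
5. Use your first-week reads to find the fraction of each guide's constructs that carry the intended target. Lentiviral recombination creates mismatched pairs, which make a guide look weaker than it is. Calculate efficiency as edited reads / (total reads × correctly paired fraction).
6. Rank the guides using one consistent summary, such as mean corrected efficiency across the cytosines at positions 4–8. Show the two batch values alongside it, so that readers can see which ranks are too close to distinguish.

Describe the results as editing three days after transfection, since the absolute values depend on delivery. You do not need additional harvests.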